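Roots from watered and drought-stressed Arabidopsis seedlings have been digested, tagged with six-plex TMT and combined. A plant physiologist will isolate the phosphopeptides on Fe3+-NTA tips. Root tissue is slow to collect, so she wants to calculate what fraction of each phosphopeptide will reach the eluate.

Ordinarily one borrows the buffer and yield from unlabeled work, but tagged phosphopeptides can escape capture even in 6% acetic acid. Load instead in aqueous 0.5% acetic acid, near pH 3.

Suppose a labeled peptide has total signal N and captured fraction r. Its eluate area is E = rN. Drying, desalting and mildly re-enriching the flow-through and washes gives area F, at most (1 − r)N. Hence E + F cannot exceed N, and r is at most E/(E+F).

The buffer's support comes from human digests, so measure this with labeled root peptides.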